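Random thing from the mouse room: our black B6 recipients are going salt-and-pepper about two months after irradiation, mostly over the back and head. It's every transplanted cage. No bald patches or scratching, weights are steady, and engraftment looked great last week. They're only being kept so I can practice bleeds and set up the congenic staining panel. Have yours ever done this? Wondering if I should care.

Graying is very common in irradiated B6 mice, and you needn't worry about it. Radiation depletes the melanocyte stem cells in hair follicles, so replacement hairs grow in without pigment. It only shows as the coat turns over, which explains the delay and the uneven pattern. Expect it to be permanent and probably to spread.

It won't affect your practice bleeds or congenic staining. Routine checks are enough, with a call to the vet if you ever see sores, weight loss or hunching. It's worth writing "expected graying after irradiation" on the cage cards so that nobody reports them as sick or as the wrong strain.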